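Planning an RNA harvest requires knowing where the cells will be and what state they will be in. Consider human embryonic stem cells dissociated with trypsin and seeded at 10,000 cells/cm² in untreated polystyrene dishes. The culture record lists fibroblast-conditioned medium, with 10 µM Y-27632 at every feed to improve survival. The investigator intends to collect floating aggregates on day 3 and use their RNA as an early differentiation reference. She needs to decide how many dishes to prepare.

These dishes are unlikely to supply that reference. Expect mostly attached, separate, self-renewing cells. Continuous ROCK inhibition by Y-27632 weakens myosin II-dependent junctions and, in conditioned medium, permits attachment to untreated polystyrene. Collecting the liquid would therefore miss most living cells. The evidence comes from one laboratory, so inspect the dish floor and stain for Oct3/4 and Nanog. To obtain differentiating aggregates, seed about ten million cells per untreated 10 cm dish in unconditioned medium without inhibitor, and estimate RNA yield from that culture.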